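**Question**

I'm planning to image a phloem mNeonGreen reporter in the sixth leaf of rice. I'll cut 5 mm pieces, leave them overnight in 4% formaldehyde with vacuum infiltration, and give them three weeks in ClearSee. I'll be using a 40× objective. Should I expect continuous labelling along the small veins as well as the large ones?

**Best answer**

You will be looking at what remains after a long extraction. Any process that washes unwanted material away may take wanted material with it, and the finished sample gives no warning. For example, isolating a certain kinase complex on beads probably removes its bound ADP, so that it behaves as though it hardly needs its regulators.

Here the potential casualty is your fluorescence. Expect beautifully transparent leaves with faint or absent labelling. Dim veins will probably drop out first, tempting you to report expression only in the brightest.

Overnight fixation sounds safe, but preservation is specific to the protein, and mNeonGreen in rice blades isn't adequately protected by that or by scraping. The reason is uncertain. Image it live: scrape the upper face of a 4 cm piece two or three times, keep it wet in PBS, and turn that face to the lens. If you must clear, switch to mKOκ with 1.5 hours of fixation, or mClover3 with scraping and three hours, both under cycled vacuum.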